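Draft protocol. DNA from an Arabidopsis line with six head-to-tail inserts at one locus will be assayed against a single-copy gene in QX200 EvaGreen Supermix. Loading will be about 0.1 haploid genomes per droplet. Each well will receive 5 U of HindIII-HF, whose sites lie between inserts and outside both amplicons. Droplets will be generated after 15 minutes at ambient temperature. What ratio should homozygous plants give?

Comments. Saturation is the obvious concern with a multicopy target, but this loading leaves ample negative droplets even at six copies.

My attention goes to the wait, during which an enzyme is trusted to finish its job in surroundings chosen for a different reaction. A recommendation doesn't establish that it will, and later steps proceed just as smoothly on unprocessed material.

Inserts that remain connected occupy one droplet and register as one molecule. Expect a ratio below six, by an amount that can't be predicted, which could be misread as loss of inserts.

The particular trouble is that HindIII-HF hardly digests genomic DNA in this supermix during 15 ambient minutes. It needs warming, whereas ScaI-HF doesn't, and the difference is unexplained. Please add these steps:

1. Assemble 22 µL tests with 1× supermix, 5.5 U of HindIII-HF and about 140 ng of DNA.
2. Incubate for 15 minutes, one at ambient temperature and one at 37 °C.
3. Compare them on a gel with uncut DNA and a digest in the supplied buffer.
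4. Use the condition matching that digest, presumably 37 °C, before generating droplets.
5. Confirm the ratio with predigested DNA, since a smear doesn't prove that every insert was freed.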